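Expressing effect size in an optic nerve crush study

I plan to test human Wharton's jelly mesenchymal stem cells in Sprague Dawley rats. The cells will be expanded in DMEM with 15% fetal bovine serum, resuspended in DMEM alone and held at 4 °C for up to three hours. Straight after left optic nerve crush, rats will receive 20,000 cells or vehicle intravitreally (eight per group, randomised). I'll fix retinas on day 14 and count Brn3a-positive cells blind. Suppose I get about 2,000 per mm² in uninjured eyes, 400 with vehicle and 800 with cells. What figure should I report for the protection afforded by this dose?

I start with how much loss there is to prevent. Crush takes the density from 2,000 to 400 per mm², a loss of 1,600, and treatment retains 400 of those. Over a retina of roughly 50 to 60 mm², that is around 20,000 extra ganglion cells. Both injured groups are well clear of zero and of the uninjured ceiling, so the measurement has room to show the effect.

Could the cold wait destroy much of the dose? As a rough estimate, 20,000 cells in 5 µl have about 25 to 125 nmol of glucose available, depending on the DMEM. Even warm, they would use only several nanomoles an hour, and cooling cuts that roughly tenfold. Fuel will not run out in three hours, and mesenchymal cells generally tolerate such a hold. I would expect viability to fall by perhaps a tenth, far short of making this a substantially different dose. Resuspending before each injection and checking the last aliquot with trypan blue would cover it.

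I also ask whether Brn3a loss means death, because injured neurons can reduce its expression before dying. That matters most in the first days after crush. By day 14 the main wave of death has passed, and 20% remaining is consistent with real loss. To explain the whole benefit, vehicle retinas would need an unstained living population at least as large as the stained one, with treatment merely preserving its marker. Some contribution is possible, but that much seems unlikely.

I would report that this dose prevented about 25% of the crush-induced loss of Brn3a-positive cells at day 14, calculated as (800 − 400)/(2,000 − 400). Alongside it I would give the densities and say that survival rose from 20% to 40% of uninjured values. That is a doubling of survivors, but 25% is the figure for protection.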